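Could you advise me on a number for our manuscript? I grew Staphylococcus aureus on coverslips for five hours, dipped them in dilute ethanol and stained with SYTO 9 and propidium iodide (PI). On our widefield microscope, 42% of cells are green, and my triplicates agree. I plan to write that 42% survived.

Write "at most 42% of imaged cells survived, and at least 58% were damaged." SYTO 9 also binds the cell perimeter, where PI cannot displace it. Damaged cells that have apparently lost their nucleic acids therefore become PI-negative green rings, which widefield optics blur into live-looking dots.

Findings vary between labs, so inspect your green cells by structured illumination microscopy and count hollow ones as damaged. Drop both limits if red shells commonly surround green interiors, which suggests extracellular staining of intact cells. Back any survival claim with colony counts.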